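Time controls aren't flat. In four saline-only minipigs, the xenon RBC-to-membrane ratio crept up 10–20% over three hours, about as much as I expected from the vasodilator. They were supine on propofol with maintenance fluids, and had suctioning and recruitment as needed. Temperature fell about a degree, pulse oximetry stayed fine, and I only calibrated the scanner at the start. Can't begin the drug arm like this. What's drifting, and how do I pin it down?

My best bet is lung volume. Supine, anesthetized pigs gradually lose aerated volume, and lower inflation tends to raise RBC-to-membrane ratio. Suction and recruitment as needed give each scan a different starting point, while oximetry can stay normal, especially on supplemental oxygen.

Next is rising pulmonary capillary blood volume from accumulated fluid or changing anesthetic depth. Third is scanner frequency drift, which changes the relative excitation of the two peaks under a selective pulse. One degree of cooling is probably only a contributor, and hemodilution would lower the ratio.

Start with the data you have. Plot absolute gas frequency over time and compare any drift with your pulse profile, since a few hertz won't explain this. Then plot RBC-to-gas and membrane-to-gas separately, marking each recruitment. Both rising as compliance falls suggests volume loss, whereas RBC rising alone suggests blood volume.

Then run one or two more saline pigs, with triplicate baselines to establish repeatability. Once the ratio has climbed, rescan after recalibrating frequency and flip angle, and again after a standard recruitment. Whichever step restores baseline identifies the cause. If neither does, look to fluid balance, cardiac output, hemoglobin and blood gases, recorded at each scan.

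For the revised protocol, hold PEEP at about 5 cmH2O, including during xenon delivery, and clamp the tube for disconnections. Recruit five minutes before every scan, for example at 30 cmH2O for 15 seconds while watching blood pressure, and do any suctioning beforehand. Fix dose volume, breath-hold pressure and inspired oxygen. Pump fluids at about 3 to 5 mL/kg/h including infusions, keep propofol and end-tidal CO2 steady, warm actively, and recenter the frequency each time. Allow 45 to 60 minutes of stabilization.

Begin the drug arm once two or three controls hold within about 5%. If a slope persists, randomize against time-matched saline or, for a short-acting vasodilator, bracket each dose with baseline and washout scans so you can subtract the drift.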